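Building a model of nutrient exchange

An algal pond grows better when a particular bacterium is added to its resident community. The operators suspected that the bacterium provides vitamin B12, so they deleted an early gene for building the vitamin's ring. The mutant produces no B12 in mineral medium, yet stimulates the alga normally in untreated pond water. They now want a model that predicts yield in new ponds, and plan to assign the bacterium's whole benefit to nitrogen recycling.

Settle the vitamin's role before fitting the nitrogen term. Many bacteria import cobinamide, an incomplete form of B12, and finish it with their late enzymes. The mutant may be doing this in pond water. A model that credits nitrogen for that benefit could fit the present pond and fail in the next.

Make an in-frame deletion of a step after cobinamide entry, such as cobalamin synthase, in the same parent. Compare algal growth with parent, early mutant and late mutant in pond water. In mineral medium, test each with and without a noninhibitory dose of cobinamide, including solvent and cobinamide-only controls. Measure algal growth and identify B12 by LC-MS.

If only the late mutant loses the benefit, and feeding rescues the early mutant but not the late one, include B12 transfer supplied by both synthesis and salvage. If neither deletion matters, omitting it is reasonable for this water.

Salvage in this pond is untested, so also complement the late deletion, compare bacterial abundance, and assay the water for both compounds. Until then, run the model with and without B12 transfer.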